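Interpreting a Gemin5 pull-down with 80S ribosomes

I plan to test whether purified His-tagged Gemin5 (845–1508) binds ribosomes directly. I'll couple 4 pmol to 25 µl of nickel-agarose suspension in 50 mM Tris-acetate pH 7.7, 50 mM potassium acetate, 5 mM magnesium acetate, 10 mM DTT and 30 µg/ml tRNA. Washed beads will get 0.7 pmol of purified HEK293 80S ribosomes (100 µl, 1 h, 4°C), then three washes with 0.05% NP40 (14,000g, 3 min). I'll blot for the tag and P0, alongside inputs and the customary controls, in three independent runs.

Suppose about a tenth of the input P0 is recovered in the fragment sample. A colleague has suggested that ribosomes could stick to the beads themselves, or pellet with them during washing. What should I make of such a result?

Picture a ribosome entering your tube. It spends an hour in the cold at about 7 nM, with 5 mM magnesium and modest salt, conditions that should keep it intact. It meets up to 40 nM fragment, concentrated on the beads, amid roughly micromolar tRNA that competes for indiscriminate RNA-binding sites. It could stick to the agarose, but it would then have to stay there through three detergent washes. Your customary controls should include beads without fragment, which measure exactly this. Background would need to approach a tenth of the input to explain your result.

During each spin, a free 80S particle moves only roughly 0.2 mm, or less in the cold, through several millimetres of liquid. A few percent might reach the bottom in one spin, but they are resuspended and diluted at each wash, so very little should survive all three. Aggregates could pellet, but those already in the preparation would also appear with the empty beads.

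The fragment, meanwhile, sits in 10 mM DTT, which can reduce nickel and weaken capture on some resins. That would mainly cost you bait and signal, and your tag blot shows whether the fragment remained. Control beads in the same buffer experience the same chemistry, so DTT is an unlikely source of fragment-dependent recovery.

Provided the beads-only lane has little P0, I would read the result as direct binding of Gemin5 (845–1508) to purified ribosomes in vitro. Your colleague's alternatives are covered by that control. A tenth of the input is about 0.07 pmol, a plausible yield from 4 pmol of bait after washes that allow complexes to dissociate, though it gives no affinity estimate. The contact could be with rRNA or ribosomal protein, and P0 reports recovery of the large subunit without being necessarily the binding partner.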